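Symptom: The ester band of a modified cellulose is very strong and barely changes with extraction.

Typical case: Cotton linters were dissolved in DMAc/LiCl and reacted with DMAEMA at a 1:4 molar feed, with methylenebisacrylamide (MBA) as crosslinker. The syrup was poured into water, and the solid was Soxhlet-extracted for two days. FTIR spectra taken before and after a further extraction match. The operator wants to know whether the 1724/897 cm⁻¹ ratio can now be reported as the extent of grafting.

Likely cause: Much of that band may belong to crosslinked PDMAEMA particles, roughly 30 µm wide. Water regenerates cellulose around them, and extraction cannot dissolve them. They can inflate the ratio tenfold or more.

Remedy: Start again from liquid reaction mixture, and remove the particles before it meets water.

1. Reserve some for comparison. Bring 10 mL to 50 mL with dry DMAc/LiCl (about 6.6 wt% LiCl).
2. Centrifuge at about 1,450 × g for 10 minutes, saving the pellet.
3. Pass the supernatant through a 10–16 µm sinter, then precipitate it in 500 mL of deionized water.
4. Soak the product, pellet and reserved portion for five days, changing the water every two days, and vacuum-dry to constant mass.
5. Report the soluble fraction's I(1724)/I(897) as a relative grafting index, listing microgel mass separately.

Verification: The pellet should lack the 897 cm⁻¹ band, or cellulose has been lost to it. The reserved portion reveals your own bias, which no fixed factor can correct. Remaining ester signal does not prove covalent attachment.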